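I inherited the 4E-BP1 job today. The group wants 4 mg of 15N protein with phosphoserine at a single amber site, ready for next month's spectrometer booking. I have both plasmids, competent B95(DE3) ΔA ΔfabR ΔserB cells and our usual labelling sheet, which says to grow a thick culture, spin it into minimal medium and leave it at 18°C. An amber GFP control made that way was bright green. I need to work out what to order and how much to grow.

What does that green actually tell me? It shows that ribosomes passed the amber codon, but these cells have no RF1, and a misread codon also gives fluorescent protein. Following the sheet could leave me with a fine yield and only a tenth of it phosphorylated. Inhibitors cannot protect a phosphate that was never there.

So I need sparse cells, complete medium and warmth. I will order Celtone complete in both unlabelled and 15N forms. About ten fresh colonies will go into a non-inducing overnight starter, which I will dilute a hundredfold into Celtone at 37°C. At an OD600 of 0.6–0.8, I will add 1 mM IPTG. Nothing gets spun until harvest.

I hope for 80–90% modification at 37°C, but that expectation has a narrow basis. The unlabelled medium comes first, with expression at 25, 30 and 37°C. I will read purified samples on Phos-tag next to wild type, taking the upper band over both bands as my fraction.

The best fraction wins. Then I need 4 mg/(yield per litre × fraction × cleanup recovery), followed by another gel and a mass check.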